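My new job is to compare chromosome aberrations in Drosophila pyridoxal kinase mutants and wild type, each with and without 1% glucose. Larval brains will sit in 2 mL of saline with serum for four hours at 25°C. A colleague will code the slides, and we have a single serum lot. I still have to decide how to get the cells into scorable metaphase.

Scorer bias is the obvious danger, but the coding deals with it.

What I haven't secured is that one preparative treatment will do the same job in four physiologically different groups. An experimental variable can act on the preparation as well as on the outcome, and then matching doses and times conceals a difference.

With standard colchicine, that difference falls on my most important group. Roughly 40% of mitotic cells in mutants given glucose hold on to their spindles, while the other three groups lose theirs. The microtubules may be stabilized, although nobody has proved it. My breakage counts would still be usable, but I could run short of mutant metaphases.

I'll therefore dissolve tyrosine in warm 0.7% NaCl, cool it, and add serum to 10%, for a final 1.7 mM tyrosine (0.31 mg/mL). All four groups get this from time zero, then 10 µM colchicine at 2.5 hours. That should halve resistance without measurably shifting breakage, which I'll confirm in extra glucose-treated mutants without tyrosine. Pyridoxal phosphate also aids arrest but suppresses breakage, so it belongs only in a rescue control. I'll aim for 800 metaphases from at least eight brains per group.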